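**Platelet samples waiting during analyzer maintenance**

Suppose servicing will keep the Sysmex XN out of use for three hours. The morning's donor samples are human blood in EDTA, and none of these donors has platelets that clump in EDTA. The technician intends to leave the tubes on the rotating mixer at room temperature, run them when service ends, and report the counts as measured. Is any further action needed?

A hasty decision to reject these samples or adjust them upward would treat sound counts as falsely low. Prolonged mixing does cause that error in citrate and magnesium sulfate tubes, where platelets clump and about 30% of the count disappears in three hours. These tubes contain EDTA, however, and come from donors who do not clump in it. Their counts change by only 1–2% with this handling, so a redraw would gain nothing. Leave them on the mixer, complete the usual quality control after servicing, and report the counts as measured.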